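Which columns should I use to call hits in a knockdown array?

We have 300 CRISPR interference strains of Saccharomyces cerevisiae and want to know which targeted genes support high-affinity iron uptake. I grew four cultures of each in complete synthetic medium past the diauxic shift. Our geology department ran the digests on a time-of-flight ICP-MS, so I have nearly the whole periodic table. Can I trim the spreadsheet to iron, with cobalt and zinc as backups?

Keep molybdenum above all, along with Cu, K, Mn, Mg and P. Well-fed yeast with defective iron uptake can show no significant change in Fe, Cu, Co, Mn or Zn while Mo rises by a fifth to twofold. Your three columns could all miss a real hit.

That pattern rests on one screen in synthetic medium, and other labs see lower iron or copper. Check it by running fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type through your own protocol.

Normalize for biomass and plate, then compute Z = (strain value − reference median) / robust SD. Keep anything with Mo above about 3.5, or Fe or Cu below −3.5, tuning the cutoffs by control recovery and false discovery rate.

Read high Mo first as possible iron deficiency, including a shortage of the copper that iron uptake needs. Mitochondrial dysfunction is the main alternative, particularly if K and Mn are low. Low Mg, P and Co suggest the vacuolar ATPase. These are only candidates, so follow up with chelator sensitivity, iron-regulon induction, rescue by iron or copper, and growth on glycerol.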